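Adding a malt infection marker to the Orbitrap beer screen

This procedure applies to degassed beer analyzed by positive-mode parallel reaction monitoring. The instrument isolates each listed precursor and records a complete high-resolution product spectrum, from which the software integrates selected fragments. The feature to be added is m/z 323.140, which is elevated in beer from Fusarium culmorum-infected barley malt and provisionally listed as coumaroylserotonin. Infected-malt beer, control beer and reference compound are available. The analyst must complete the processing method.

Copying the reference compound's 147.044 fragment into the method could make an affected beer appear negative. High resolution cannot distinguish precursors with identical formulas, and this marker can be an isomer even when it tracks serotonin and has a similar spectrum.

1. Inspect the beer's complete product spectrum first, because its acyl ion determines what to integrate. Cinnamoyl at 131.050, replacing coumaroyl at 147.044, leaves a neutral loss of about 192.09. The extra oxygen then belongs to the amine.
2. Inject beer fortified with the reference. Two peaks with different acyl ions show that the provisional name is wrong.
3. For the cinnamoyl compound, integrate 131.049 and evaluate 103.054 and 77.039 for confirmation. Set collision energy and acquisition window using the beer, since a window centered on the reference may miss it.
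4. Compare with control beer to confirm that the selected peak increases with infection.
5. Record relative areas under "putative oxygenated cinnamoyl-serotonin derivative," because these fragments do not establish the amine's structure.
6. Repeat step 1 for every new matrix. The supporting evidence covers little material, and other samples may contain real coumaroylserotonin.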